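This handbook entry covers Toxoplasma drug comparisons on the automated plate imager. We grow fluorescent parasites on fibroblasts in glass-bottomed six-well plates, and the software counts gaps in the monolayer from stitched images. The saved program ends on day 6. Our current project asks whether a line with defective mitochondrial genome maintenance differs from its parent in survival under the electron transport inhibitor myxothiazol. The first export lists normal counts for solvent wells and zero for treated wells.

Extend the run while keeping the inhibitor on. The software detects host cell destruction, so it scores slowly growing survivors as absent. A short pulse would change the question to recovery after washout.

1. Inoculate confluent wells with about 500 tachyzoites, and prepare spare plates. Include a complemented line to test the gene's role, remembering that lingering mitochondrial DNA damage can limit rescue.
2. Wait 4–5 hours before dosing, so that the inhibitor cannot affect invasion.
3. Remove the medium and free parasites, then apply inhibitor or matched solvent until fixation. Use several concentrations if possible, since even high ones may distinguish lines.
4. Image treated spares with a high-power objective on days 5 and 7. Groups of healthy vacuoles in an unbroken monolayer mean more time is needed. Keep scoring plates still, because movement spreads parasites.
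5. Stop one treated set on day 5. Many plaques at that point suggest resistance, while exclusively late ones suggest tolerance.
6. Stop separate solvent plates on days 5–7, because their plaques may later merge.
7. Stop the main treated plates together, provisionally on day 12. This wait matters most. The date derives from a single mutant lineage, so set yours by when vacuole groups on the spares become countable plaques.
8. Fix with methanol and stain with crystal violet. Check automated counts under a stereomicroscope, because size filters can discard small plaques.
9. Record each line's percent survival as 100 × inhibitor count / solvent count. List both fixation dates, since they differ.
10. Reassay survivors from an unfixed well, because high survival with an unchanged lag argues against rare variants. Also run an unrelated drug, such as clindamycin, equally long to test specificity.

When reporting, state that delayed plaques could reflect either slow division or a pause followed by regrowth as the inhibitor decays.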